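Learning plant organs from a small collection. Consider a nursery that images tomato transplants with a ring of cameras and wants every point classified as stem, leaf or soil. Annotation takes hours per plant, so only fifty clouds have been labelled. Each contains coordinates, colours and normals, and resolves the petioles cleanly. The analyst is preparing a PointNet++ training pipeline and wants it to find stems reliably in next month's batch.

Training examples need not look realistic to be useful. Jitter kept below petiole thickness leaves each plant's layout almost intact, and the network may overfit as before. Jitter of about 4 to 11% of plant height destroys visible organ shapes, yet can improve stem F1 by ten points or more. The likely, though unconfirmed, reason is that the network must turn to colour and normals.

First scale the clouds to unit height and compute normals. Then perturb every training coordinate with independent, unclipped Gaussian noise, redrawn at each load. Alter nothing else, and leave evaluation clouds clean. Search standard deviations of 0, 0.02, 0.04, 0.08 and 0.12, extending the series until validation stem F1 levels off. Select from that plateau using the mean of several seeds, because single runs vary. Avoid selecting on the class average, which dilutes changes in stems. Finally, verify that held-out loss has stopped rising and test on unused plants.

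That test matters because the supporting evidence is slight. Heavy jitter may hurt if the input is coordinates alone or normals are recalculated afterwards.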